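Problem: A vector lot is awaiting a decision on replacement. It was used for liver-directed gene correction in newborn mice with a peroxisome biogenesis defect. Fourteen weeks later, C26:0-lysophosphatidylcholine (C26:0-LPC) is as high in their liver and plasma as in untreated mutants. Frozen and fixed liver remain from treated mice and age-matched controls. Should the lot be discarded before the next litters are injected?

Action: Hold the lot and test the stored liver. C26:0-LPC is a minor pool with its own sources and turnover, and it can remain unchanged for months after successful correction, even in liver. Measure total C26:0 after hydrolysis, phytanic acid and C27 bile acid intermediates. For each, calculate (untreated − treated) / (untreated − wild type). Keep the lot if these values approach one and editing, ABCD3 and histology agree. Suspect inadequate correction if they also remain abnormal. This guidance rests on one mouse model, so run your own controls alongside.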